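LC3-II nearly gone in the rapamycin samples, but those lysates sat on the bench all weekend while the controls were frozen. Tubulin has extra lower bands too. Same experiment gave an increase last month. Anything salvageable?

Probably not for the LC3 comparison. The extra tubulin bands point to proteolysis over the weekend, which could readily explain the missing LC3-II. Because only the rapamycin samples sat out, you can't separate treatment from storage, and normalizing won't help since proteins degrade at different rates. Record it as a handling failure that says nothing against last month's increase.

The best hope is any rapamycin material that escaped the bench, such as a frozen pellet, an aliquot already boiled in sample buffer or fixed coverslips. Compare that with controls handled the same way. The frozen controls are still useful for antibody testing, but make fresh ones for the repeat. If you want confirmation before discarding anything, check the membrane with Ponceau. Loss of large proteins and a low smear in the rapamycin lanes would support degradation, although a normal stain wouldn't clear them.

I'd repeat with last month's dose and timing, running vehicle and rapamycin each with and without 100 nM bafilomycin A1 for the last two hours. Lyse everything together on ice with fresh protease and phosphatase inhibitors, set a little aside for the protein assay, and heat the rest in sample buffer at 95 °C for five minutes that day. Freeze single-use aliquots at −80 °C. Use a 15% gel and 0.2 µm PVDF, and include last month's lysate if it was stored frozen.

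If LC3-II still falls with rapamycin while tubulin is intact, look at the bafilomycin lanes. More LC3-II with both drugs than with bafilomycin alone means it is simply turning over quickly. If there's no difference, check that phospho-S6K has dropped, and replace the rapamycin stock if it hasn't.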